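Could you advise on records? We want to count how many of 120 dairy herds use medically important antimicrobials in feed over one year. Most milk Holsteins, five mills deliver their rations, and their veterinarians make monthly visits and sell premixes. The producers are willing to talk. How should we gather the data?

With several supply routes, choose sources that cannot all miss the same one, since a common flaw makes wrong answers coincide. Cell biologists meet this when an antibody meant to verify a fluorescent reporter binds the reporter itself, giving perfect overlap however unfaithful it is.

Your tempting pair is mill invoices and interviews. Veterinarians' premixes never reach those invoices, and producers can leave them out too, so users get recorded as nonusers.

The two lists can be identical yet lack perhaps half the herds, though that size is uncertain. Treat them as a minimum until you have prescriptions and sales from every practice involved. Ask producers explicitly about outbreak medication in feed or milk, check clinic sales before calling any prescription unfilled, and count herds with a purchase or reported use in any source.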